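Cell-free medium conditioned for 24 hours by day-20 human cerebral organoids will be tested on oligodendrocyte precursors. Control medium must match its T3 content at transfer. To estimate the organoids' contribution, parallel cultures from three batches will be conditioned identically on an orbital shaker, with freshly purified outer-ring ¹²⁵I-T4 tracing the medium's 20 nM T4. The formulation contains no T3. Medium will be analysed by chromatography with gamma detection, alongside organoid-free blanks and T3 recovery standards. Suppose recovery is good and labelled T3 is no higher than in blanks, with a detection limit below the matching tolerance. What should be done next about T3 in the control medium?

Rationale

The quantity to be matched is the T3 present in the medium when it leaves the organoids. Over 24 hours, that amount reflects both formation and removal. Early neural tissue can express substantial type 3 deiodinase, which diverts T4 to reverse T3 and degrades T3 to T2, so a flat T3 signal could conceal real production. That would undermine a claim that the organoids lack activating deiodinase. However, hormone destroyed or retained in the tissue never reaches the precursors, and these membrane-bound enzymes essentially stay behind at transfer.

The position of the label could also hide product. Outer-ring deiodination of singly labelled T4 releases the radioactive iodine about half the time, leaving that share of the T3 invisible. The other half remains labelled, so this is a fixed factor of two in the ordinary conversion of counts to concentration. A detection limit expressed as T3 concentration already accommodates it. Fresh purification and organoid-free blanks account for tracer impurities and spontaneous breakdown, while good recovery excludes serious analytical loss.

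Unlabelled hormone carried in by the organoids is another possibility, since the tracer takes time to equilibrate with tissue pools. Yet the formulation supplies no T3 to preload them, the tissue volume is small relative to the medium, and a full day of shaking favours exchange. A hidden reservoir large enough to breach the tolerance, with no detectable labelled T3 emerging across three batches, is implausible. The organoids may also consume some T4, but tracer and unlabelled T4 are consumed together, so depletion does not distort the T3 estimate.

The result therefore supports, with high confidence, the conclusion that conditioning adds less T3 than the matching tolerance. Measuring deiodinase activity or further metabolites might explain why, but would not change the recipe. The control medium should receive no added T3, and the precursor experiment should proceed, with the organoids' net contribution recorded as below the detection limit.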